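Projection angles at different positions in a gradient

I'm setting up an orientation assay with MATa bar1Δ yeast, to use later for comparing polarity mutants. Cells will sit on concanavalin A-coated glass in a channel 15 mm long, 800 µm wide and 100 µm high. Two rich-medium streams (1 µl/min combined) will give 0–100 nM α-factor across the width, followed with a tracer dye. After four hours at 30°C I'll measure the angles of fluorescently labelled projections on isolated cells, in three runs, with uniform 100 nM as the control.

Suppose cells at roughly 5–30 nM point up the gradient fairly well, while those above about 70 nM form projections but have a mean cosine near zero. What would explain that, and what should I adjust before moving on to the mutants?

Your cells orient by comparing receptor occupancy across their width, so both concentration and local slope matter. Ste2 has a dissociation constant of roughly 5 nM, making it about 50–85% occupied at 5–30 nM and over 93% occupied above 70 nM. A 1 nM difference across a cell changes occupancy by roughly 0.8 percentage points at 20 nM, but only 0.07 at 80 nM. Without Bar1 to lower the local concentration, cells on the high side get a strong signal to project and little directional information.

The gradient also flattens towards the walls. Mean flow is about 0.2 mm/s, giving a 72-second transit and roughly 200 µm of diffusive spread by the outlet, so the profile will be sigmoidal. Cells near 100 nM may see almost no slope, especially near the inlet. However, with equal streams, slopes at 70–95 nM mirror those at 5–30 nM, where your cells orient well. Flattening alone therefore cannot explain the difference.

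Flow could steer projections along the channel, which would also give a mean cosine near zero. But wall shear is only about 0.01 Pa and is similar on both sides, so it is unlikely to erase alignment on just one. Your uniform control will show any upstream or downstream preference if you inspect the full angle distribution.

The likeliest explanation is receptor saturation, with cells on the high side falling back on their default polarity site near the bud site. Lower the source to about 30–40 nM and score a fixed region in the middle or downstream part of the channel, where the tracer indicates roughly 5–30 nM and a clear slope, allowing for any difference in diffusion between dye and peptide. Lowering the source also reduces the absolute slope, so confirm that your reference strain still aligns well. If alignment weakens, keep the present source and score only the 5–30 nM band. Then compare mutants at matched concentration and slope, with a uniform control near 15–20 nM.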